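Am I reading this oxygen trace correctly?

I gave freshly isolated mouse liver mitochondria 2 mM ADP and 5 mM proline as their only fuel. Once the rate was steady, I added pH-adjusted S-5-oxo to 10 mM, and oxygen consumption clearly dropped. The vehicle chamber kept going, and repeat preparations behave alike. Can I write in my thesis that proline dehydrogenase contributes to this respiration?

Your mitochondria come from mouse liver, where 10 mM S-5-oxo is expected to inhibit proline-driven respiration, so yes, the ordinary reading holds.

This compound causes trouble when someone takes a lack of response to mean that proline dehydrogenase is uninvolved. Mouse kidney mitochondria, for instance, keep respiring at that dose despite using the enzyme, and it takes tetrahydro-2-furoic acid (THFA) to reveal the dependence. You have a positive response in a responsive tissue, so there is no negative result to explain.

Go ahead with the usual analysis. Take a stable stretch of trace before and after the addition, subtract instrument background, and normalize to protein. Calculate percent inhibition as 100 × (1 − rate after ÷ rate before), do likewise for vehicle, and compare the two across independent preparations. With proline as the sole added fuel, other substrates are not obscuring its contribution.

Report the tissue and both concentrations alongside your conclusion. Your word "contributes" is well chosen, because inhibition may be incomplete and the remaining respiration need not come from another enzyme.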